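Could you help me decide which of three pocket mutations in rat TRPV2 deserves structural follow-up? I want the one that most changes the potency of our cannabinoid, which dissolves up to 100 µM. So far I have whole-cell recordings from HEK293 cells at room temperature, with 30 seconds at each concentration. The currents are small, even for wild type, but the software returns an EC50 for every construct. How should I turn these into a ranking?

Remeasure the curves before ranking anything. A weak agonist opens unprimed rat TRPV2 poorly, and solubility stops you from compensating with more compound. Prior heat activation sensitizes the channel, but room-temperature currents can still climb for minutes. With 30-second applications, a mutation that changes response speed could look like one that changes potency.

You need both one heat ramp for priming and a constant 42 °C for recording. Warmth alone adds little.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Patch one cell per coverslip, since its neighbors get heated too.
2. Break in at 25 °C and hold at −70 mV without agonist.
3. Heat once to about 60 °C at 5 °C/s. Wild type should show a steep inward current near 55 °C.
4. Bring the perfusate to 42 °C and leave it there.
5. Hold at 0 mV, ramp from −100 to +100 mV at 0.4 V/s every second, and obtain a stable baseline.
6. Apply 10, 30, 60 and 100 µM, waiting for each plateau. Add concentrations where the response changes most.
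7. Subtract the primed 42 °C baseline. Fit I = Imax/[1 + (EC50/c)^h] separately at −100 and +100 mV, with c the concentration and h the Hill coefficient.

Check each mutant's heat threshold and standing current at 42 °C, because mutations can shift both. Give vehicle and untransfected controls identical heating to expose drift and leak.

Then rank by the ratio of mutant to wild-type EC50, calling these apparent values for heat-primed channels at 42 °C. Four points barely constrain three parameters, so mark any construct still rising steeply at 100 µM as unresolved. Support for this approach is limited, and 42 °C is only a working value, so first confirm that your compound gives plateaus on wild type.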